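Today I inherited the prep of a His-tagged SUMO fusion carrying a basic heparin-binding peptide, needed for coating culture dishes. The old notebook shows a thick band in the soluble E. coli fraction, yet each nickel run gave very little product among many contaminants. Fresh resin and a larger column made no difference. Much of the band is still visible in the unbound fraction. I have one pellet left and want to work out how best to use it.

My instinct is to digest the nucleic acids and hurry, but that could leave the main loss untouched. This cationic fusion is soluble and still fails to bind, perhaps because its tag is hidden. I will give it time with sarkosyl before I spin anything.

I will lyse in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free inhibitors, then split the lysate. One half gets the old procedure. The other gets 1 mL of 2% sarkosyl per 9 mL, making 0.2%, and rocks at room temperature for 15–18 hours. Then I will centrifuge, filter, load, wash and run a gradient to 500 mM imidazole, with 0.2% sarkosyl in the elution buffer. Dialysis will remove the detergent before any cells meet it.

The evidence comes from only a few scaffolds, so I will blot both flow-throughs and washes and compare eluted protein multiplied by purity. That will not separate detergent from incubation effects, but it will identify the better prep. I also need light scattering and a heparin-binding check. If clipping appears, I will test shorter or colder treatment, neither of which is validated.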